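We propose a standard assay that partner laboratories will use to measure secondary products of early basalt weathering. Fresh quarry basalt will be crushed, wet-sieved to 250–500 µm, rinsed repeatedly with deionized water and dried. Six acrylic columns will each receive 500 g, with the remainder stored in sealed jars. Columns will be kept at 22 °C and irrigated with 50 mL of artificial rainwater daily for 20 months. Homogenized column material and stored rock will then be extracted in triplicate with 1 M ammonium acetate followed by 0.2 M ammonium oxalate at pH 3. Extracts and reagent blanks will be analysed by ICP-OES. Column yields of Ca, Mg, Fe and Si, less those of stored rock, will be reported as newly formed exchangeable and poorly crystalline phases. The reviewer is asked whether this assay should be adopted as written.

Let's start with what the subtraction assumes. To call the difference newly formed material, we need the original rock to contribute equally to the extracts from the stored and irrigated samples.

Several parts of the design are sound. Reagent blanks cover contamination from the extractants, six columns give us real replication, and homogenizing averages out gradients with depth. Dry rock in sealed jars should also change little over 20 months.

But is unchanged rock the right baseline? Our extractants are not specific to secondary products. Ammonium acetate can release cations from fresh mineral surfaces, and acid oxalate attacks magnetite and can dissolve some olivine and glass. Crushing creates damaged surfaces and adhering fines that are especially reactive. Wet sieving and rinsing remove much of the dust, but cannot be assumed to remove those damaged layers. The jars preserve them, whereas each column receives about 30 litres of water, which should preferentially dissolve them and carry some of the products away.

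So we would be measuring secondary material gained minus extractable starting material lost. Early in weathering the gain is likely to be small, and the loss could match or exceed it. We could then get a zero or negative yield even though new phases had formed. Triplicate extraction would only make that biased number more precise, and the bias could differ between the partners' basalts.

We should recommend against adoption as written. I'm confident that the subtraction cannot by itself identify newly formed phases, although the size of the bias is unknown. We should ask for the result to be reported as net change in extractable elements, and for any stronger interpretation to wait for a pilot that checks it against independent evidence of secondary phases, such as electron microscopy of grains before and after extraction.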